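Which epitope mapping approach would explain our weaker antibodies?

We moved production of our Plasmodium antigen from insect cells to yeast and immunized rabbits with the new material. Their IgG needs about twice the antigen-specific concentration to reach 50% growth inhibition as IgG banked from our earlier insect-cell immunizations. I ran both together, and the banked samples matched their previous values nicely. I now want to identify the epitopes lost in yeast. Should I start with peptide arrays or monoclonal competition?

Best answer: First establish that yeast changed anything. Your banked samples argue against assay drift, but separate rabbit cohorts can differ two- to threefold in potency with an unchanged vaccine. Mapping might only describe cohort differences. Evidence for such shifts is slim, so check directly: randomize one batch to yeast antigen, insect-cell antigen and negative control, immunizing and assaying concurrently. Map those sera if the geometric mean EC50 ratio and its confidence interval support a deficit. Keep banked IgG separate. If the fresh insect-cell group also looks weaker, suspect cohort or lot.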